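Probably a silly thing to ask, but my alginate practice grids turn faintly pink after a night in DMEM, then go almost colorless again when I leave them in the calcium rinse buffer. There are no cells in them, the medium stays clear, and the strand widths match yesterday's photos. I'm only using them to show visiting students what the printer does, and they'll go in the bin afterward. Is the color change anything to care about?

No, that's harmless. The pink is phenol red, the pH indicator in DMEM. It soaks into the gel overnight and diffuses back out in the dye-free rinse, which is why the color comes and goes. With clear medium and unchanged strand widths, your grids are fine for the demonstration.

You can skip the DMEM and store them covered in the calcium buffer, which keeps alginate firm. Just avoid long soaks in PBS, which draws calcium out and softens them. If you'd like them easier for the students to see, leave them pink or add a drop of food coloring. Dropping a colored grid into clear buffer also makes a nice demonstration of how nutrients move through a hydrogel.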